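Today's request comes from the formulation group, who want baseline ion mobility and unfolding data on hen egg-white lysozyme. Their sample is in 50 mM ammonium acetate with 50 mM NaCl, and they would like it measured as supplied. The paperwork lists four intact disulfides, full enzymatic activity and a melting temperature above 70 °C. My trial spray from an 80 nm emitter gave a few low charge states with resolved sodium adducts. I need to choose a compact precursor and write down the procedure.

Seeing salt in a request for compact ions makes me ask what holds the protein together. If this were a disordered chain drawn in by attraction between oppositely charged regions, both salts would screen that attraction. I would get more extended, highly charged ions despite the sodium adducts, and I would ask to move to about 20 mM ammonium acetate alone.

But this is a stable, active, folded enzyme with its disulfides intact. Its compactness comes from a packed, cross-linked structure that modest salt will not open. The problem does not arise, so I will measure it as supplied.

I will start by recording the solution conditions. Using I = ½Σcᵢzᵢ², with each ion's concentration and charge, the two salts together give an ionic strength of 100 mM. Later batches should use the same recipe if they are to be compared with this baseline.

I will stay with the 80 nm emitters, since they cope with the NaCl, and fix the source at gentle settings. After calibrating the mobility measurement, I will acquire every charge state. To get the overall collision cross section distribution, I will give each state's distribution unit area, scale it by that state's portion of the signal, and add them up.

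Next I will choose a strong, low charge state and confirm that its mobility peak is compact. I will keep the isolation window the same in every run so that I always select the same range of adducts. Then I will step up the collision voltage evenly and record mobility at each step.

Finally, I will repeat the measurement with fresh emitters and send the group the mean cross section, the unfolding plots and the variation between repeats. No buffer exchange or salt series is needed for this job.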